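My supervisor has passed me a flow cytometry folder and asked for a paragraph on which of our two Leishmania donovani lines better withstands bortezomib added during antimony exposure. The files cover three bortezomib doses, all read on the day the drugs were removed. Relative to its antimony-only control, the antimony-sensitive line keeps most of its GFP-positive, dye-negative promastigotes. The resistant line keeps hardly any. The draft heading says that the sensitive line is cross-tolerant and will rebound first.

I cannot support that heading yet. These files tell me which cells kept their membranes and their GFP, and a quiescent cell can keep both after losing the ability to divide. The resistant line could also rebound from a handful of cells that barely register. The true order might be the reverse of the draft's.

First I will recover absolute viable counts, since normalising each line to its own control hides how many survived antimony alone. Then I will repeat the schedule with independent cultures for each line and dose, including antimony-only controls. After washing, I will look weekly for motile, multiplying cells and passage anything positive.

The comparison will be cultures regrown by day 21 over cultures started, with a binomial interval for each condition. With only three or four flasks the intervals would be very wide, so I will ask for more. Controls must regrow, and I will hold negatives for several extra weeks to catch slow recovery.

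Until then, my paragraph will describe staining only and leave cross-tolerance open.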